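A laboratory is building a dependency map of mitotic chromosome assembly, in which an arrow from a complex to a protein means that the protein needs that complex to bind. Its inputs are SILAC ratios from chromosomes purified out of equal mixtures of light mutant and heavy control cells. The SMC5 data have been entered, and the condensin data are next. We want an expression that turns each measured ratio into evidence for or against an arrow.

Let D be the chromosomal DNA that a population contributes to the final sample, a the amount of a protein bound per unit DNA, and b the amount co-purifying independently. With subscripts L and H for the labels, the measured ratio is

R = (D_L × a_L + b_L)/(D_H × a_H + b_H).

An arrow depends on a_L/a_H. For a purely chromosomal protein, however, R = f × a_L/a_H, where f = D_L/D_H.

Mixing equal cell numbers gives f near one only when recovery is comparable, as it can be after SMC5 depletion. Condensin loss appears to make chromosomes fragile, and f may be around one half. Every unchanged chromosomal protein then earns a false arrow.

Dividing by the H4 ratio seems to cancel f. Yet unchanged background, with R = 1, becomes 1/f, or about two, and proteins with both contributions fall in between. This is one possible reason why normalization alone can fail. We therefore set f to one at the bench.

1. Harvest at a depletion time giving about 80% mitotic cells, which limits background from nuclei.
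2. Purify the populations separately and identically, using extra mutant cells and pooling about three preparations each.
3. Obtain the DNA concentrations c_L and c_H with PicoGreen, in its linear range and before SDS addition.
4. Combine volumes m/c_L and m/c_H, with the mass m limited by the smaller pool, and process them together. Now D_L = D_H = m.
5. Confirm that all core histones have R near one. If they do not, revisit the assay and consider real histone loss.
6. Compute log2(R_protein/R_H4), which now corrects only a small mixing error and approximates log2(a_L/a_H) when b is small.

The algebra does not make b vanish, and practical support for this order of operations comes from one cell line. Compare DNA yield per mitotic cell to see which mutants need it. Because a refers only to chromosomes that survive isolation, draw arrows for decreases that recur in independent pools, and verify the central ones by microscopy of intact cells.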